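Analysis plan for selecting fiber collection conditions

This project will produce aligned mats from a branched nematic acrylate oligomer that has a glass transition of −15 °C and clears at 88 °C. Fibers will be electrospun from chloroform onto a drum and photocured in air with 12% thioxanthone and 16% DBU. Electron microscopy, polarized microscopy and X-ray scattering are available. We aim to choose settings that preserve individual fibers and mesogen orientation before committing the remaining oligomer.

The primary comparison will be between a drum warmed by infrared lamp to about 50 °C and an unheated drum. Warm collection is our starting condition. Choosing a cool drum to limit flow would overlook the fact that these fibers are fixed only by gelation, which warmth appears to accelerate enough to offset faster relaxation.

Because cure rate is hard to measure during spinning, we will compare finished mats. Each pair will share one solution, a 26 °C chamber, a surface speed of 8 m/s and 365 nm light at 0.4 W/cm².

All mats will be washed in dichloromethane before imaging, so that uncured material is not scored as fiber. We will score fusion in electron micrographs and birefringence in polarized images separately. A poor score on either will prompt a check of curing before any cooling is tried.

We will confirm the chosen condition by load-free thermal cycling and X-ray scattering, aiming for a Hermans factor of roughly 0.5–0.7. We assume no effect size, since prior evidence is only qualitative. Any benefit may also partly reflect faster drying.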